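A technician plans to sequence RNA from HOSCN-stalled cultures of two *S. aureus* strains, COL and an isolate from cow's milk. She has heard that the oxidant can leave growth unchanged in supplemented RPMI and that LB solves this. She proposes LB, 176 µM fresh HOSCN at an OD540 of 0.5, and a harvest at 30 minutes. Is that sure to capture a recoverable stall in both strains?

**1. Can she rely on LB for COL?**

Yes. Mid-log COL in LB stops for approximately one hour at 135 µM and two at 250 µM, then regains its normal rate. Her harvest falls within the expected pause, making the conditions workable, although they are not proven optimal. Supplemented RPMI gives no notable delay even at 250 µM. The cause of that difference is unknown, but LB works regardless.

**2. Does the same assurance cover the milk isolate?**

No. These responses are established for COL, so they make LB a starting point for the isolate. She should test it at 0, 94, 136, 176 and 250 µM and follow density for about four hours.

**3. What should she send for sequencing?**

She needs samples with the HOSCN reductase gene induced and viable counts at least as high as before dosing, because a partly killed culture can also rebound. With those checks passed, she should submit COL treated in LB at 176 µM and the isolate treated at a dose whose recoverable delay exceeds 30 minutes, each with buffer controls.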